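Dear student,

Read hastily, a plate of colonies from a homogenised lymph node says that bacteria entered the immune tissue. They may only have lodged in the capsule or adjoining vessels, which trimming is unlikely to clear. Whenever we sample a thing together with its surroundings, it gets credit for their contents. That brings me to your proposal.

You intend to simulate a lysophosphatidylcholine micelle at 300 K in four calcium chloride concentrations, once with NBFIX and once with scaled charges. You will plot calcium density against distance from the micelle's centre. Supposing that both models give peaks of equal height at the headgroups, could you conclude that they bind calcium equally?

Each spherical shell samples lipid together with the water around it, so its count will overstate what the lipid holds. The shell is your homogenised node, and hydrated ions are the bacteria in its capsule. Equal peaks could lead you to declare two quite different models interchangeable.

On phosphatidylcholine bilayers, NBFIX binds far fewer ions than charge scaling while giving similar profiles, because it discourages contact without requiring a change of depth. I suspect your micelle will behave likewise, but please check. Count each calcium within 0.325 nm of any phosphate or carbonyl oxygen once, verifying the cutoff from the radial distribution function. Plot the average per lipid against bulk concentration. If you later mix in phosphatidylserine, include its carboxylate oxygens and let the counts decide the ranking, since NBFIX can bind more than charge scaling on curved bilayers of pure phosphatidylserine.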